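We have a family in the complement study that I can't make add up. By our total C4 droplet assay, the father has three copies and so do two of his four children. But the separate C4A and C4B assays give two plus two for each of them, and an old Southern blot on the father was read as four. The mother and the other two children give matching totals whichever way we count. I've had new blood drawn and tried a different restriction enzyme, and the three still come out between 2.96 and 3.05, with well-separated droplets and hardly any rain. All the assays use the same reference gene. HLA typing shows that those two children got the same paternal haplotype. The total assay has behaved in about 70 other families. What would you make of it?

I think all three have four copies, and one C4 gene on the shared paternal haplotype carries a variant under a primer or the probe of your total assay. That copy would go uncounted, leaving a clean three. The Southern blot and the A plus B sum agree, the shared reference rules out a denominator problem, and a rare variant would explain why 70 other families were fine. Good droplet separation is no objection, because a complete dropout leaves no rain.

The quickest test is a total C4 assay in a different conserved exon, run on all six family members. I'd expect four in those three and no change in the others. Rerunning the original with an annealing gradient down to about 54°C may also reveal the missing copy as a dimmer cluster.

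Then amplify across the original target with outside primers and sequence it. The variant should be in only about a quarter of the molecules, so use deep amplicon sequencing or compare Sanger traces carefully with the mother's. If nothing appears, suspect a small deletion or insertion, and try long-range PCR or MLPA.

Meanwhile, record them provisionally as two C4A plus two C4B, with a note. Do check whether any variant disrupts the coding sequence, since four genes needn't mean four working ones.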